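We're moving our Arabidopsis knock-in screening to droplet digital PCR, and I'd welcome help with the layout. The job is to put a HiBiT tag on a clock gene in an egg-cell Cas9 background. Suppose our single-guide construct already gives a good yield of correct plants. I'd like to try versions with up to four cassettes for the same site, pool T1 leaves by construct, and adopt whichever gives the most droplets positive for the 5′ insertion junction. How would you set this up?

A positive droplet reports one correct junction, however accurately the instrument counts it. It cannot tell you whether the rest of that allele is right. At Arabidopsis ROS1, where one guide is already effective, plants with a junction stay abundant under three or four cassettes while precise knock-ins drop severalfold. Your ranking could therefore favour a poorer construct.

Experience varies from lab to lab, and your clock gene may not follow ROS1, so I would test it this way.

1. Transform your guide as one cassette and as three, together, keeping the donor and Cas9 background fixed.
2. Sample several hundred T1 plants per construct, keeping each plant's DNA separate. Add more if precise events come in under a few percent.
3. Use the junction assay only to locate candidates.
4. Run conventional long PCR on each candidate from outside both homology arms, and accept only the correct full-length allele.
5. Rank the constructs by accepted plants per transformant screened.

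Stay with your present construct while this runs, and let step 5 decide any change.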